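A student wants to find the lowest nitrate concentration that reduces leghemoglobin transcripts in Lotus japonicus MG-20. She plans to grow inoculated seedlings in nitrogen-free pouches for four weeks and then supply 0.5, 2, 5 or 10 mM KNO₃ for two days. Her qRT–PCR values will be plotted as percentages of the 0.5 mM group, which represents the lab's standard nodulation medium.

Question 1. What will her plot show at 0.5 mM, and what does that tell her?

It will show 100% by definition, which tells her nothing about that dose. In these plants, two days at 0.5 mM can already reduce the transcripts by about one-third to two-thirds, according to the gene. Permitting nodulation is no guarantee of unchanged expression.

Question 2. How could this mislead her about the other doses?

She could name 2 mM as the lowest active dose when repression starts below it. She would also understate the larger responses. If her reference were already halved, a point plotted at 40% would really be at 20% of the untreated level.

Question 3. How should she redesign the experiment?

Above all, she needs pouches that stay at 0 mM. She should also include a 10 mM KCl salt control, harvest at a single age, and normalize each gene to the geometric mean of two stable references. She should then set 0 mM to 100% and test every dose against it.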